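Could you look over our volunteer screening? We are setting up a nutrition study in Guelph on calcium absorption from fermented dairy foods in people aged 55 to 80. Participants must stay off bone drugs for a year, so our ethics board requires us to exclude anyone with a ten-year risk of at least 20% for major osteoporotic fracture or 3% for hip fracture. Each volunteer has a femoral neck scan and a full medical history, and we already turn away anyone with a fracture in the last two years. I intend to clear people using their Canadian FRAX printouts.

The printouts could clear some of the very people your board wants protected. FRAX gives the same weight to one old wrist fracture as to a painful vertebral fracture or a series of breaks. The last two histories carry extra risk that the scan does not fully capture, so I would screen this way.

1. Go through each history and count the distinct low-trauma fractures that were diagnosed clinically. Disregard the skull, neck, hands, ankles and feet, and note any clinical vertebral fracture.
2. Calculate Canadian FRAX with femoral neck density, answering "yes" to prior fracture if anything counted.
3. If the count is two or higher, multiply the major fracture result by 1.3 and the hip result by 1.7. Neither hip nor spine has to be involved, and spine involvement earns no second 1.3.
4. If the only fracture was a clinical vertebral one, multiply the major fracture result by 1.3 and leave the hip result. Change nothing for anybody else, including someone with just one hip fracture.
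5. Decide eligibility from these figures. A volunteer with past forearm and pelvic fractures and a printout of 14% and 1.9% comes to 18.2% and 3.2%, and is excluded on hip risk.

Save both sets of numbers, and have your physician review borderline cases and silent vertebral fractures found on imaging, for which these factors are not established. They come from mostly female referral patients and have not been externally validated, so they may fit volunteers less well. The hip factor is particularly uncertain, and the correction may be generous for exactly two fractures.

Your study is too short to test them, but a local cohort with long follow-up could. In a random two-thirds, divide each history group's observed ten-year incidence, treating death as a competing risk, by its mean prediction. Retain ratios whose confidence intervals exclude one, then verify that they bring the remaining third close to one.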